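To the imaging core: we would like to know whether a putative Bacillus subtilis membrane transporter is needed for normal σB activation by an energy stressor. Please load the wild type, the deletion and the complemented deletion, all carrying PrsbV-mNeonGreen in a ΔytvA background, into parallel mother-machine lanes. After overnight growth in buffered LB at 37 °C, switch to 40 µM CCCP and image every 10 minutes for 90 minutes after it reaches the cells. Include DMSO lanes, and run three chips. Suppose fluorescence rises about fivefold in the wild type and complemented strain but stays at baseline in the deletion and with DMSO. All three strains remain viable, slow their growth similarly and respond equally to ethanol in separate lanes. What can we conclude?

The deletion loses a fivefold response, and putting the gene back restores it. The straightforward reading is that the transporter is needed for normal σB activation by CCCP. Complementation makes a polar effect or an unrelated mutation unlikely, and agreement across three chips would make a faulty lane a poor explanation.

If that reading later proved wrong despite sound imaging, I would first suspect that the mutant had never experienced the same stress. PDMS can absorb a hydrophobic compound like CCCP, and losing a membrane protein could alter how much accumulates in the cell. However, you time the experiment from drug arrival, and all three strains slow their growth similarly. Growth is an imperfect measure of energy state, but it is hard to reconcile that match with an exposure difference large enough to abolish the response.

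Next I would wonder whether the mutant activates σB but cannot show it. Its normal ethanol response demonstrates that σB, the shared downstream switch and the reporter all work. Ethanol does not test protein synthesis during energy depletion, but the mutant remains viable and grows like the strains that do make mNeonGreen in CCCP. A selective failure of translation or fluorophore maturation would need an extra defect for which there is no sign.

Nor does the rise in the controls look artificial. Slower growth can concentrate a stable fluorescent protein, but the deletion slows equally and stays at baseline. Removing YtvA takes away the main route by which blue excitation light stimulates σB, and the flat DMSO lanes cover both illumination and solvent.

I would conclude, with good confidence, that the transporter is required for normal σB activation by 40 µM CCCP under these conditions, and is dispensable for the ethanol response. You need no further control to say so. Keep the wording tied to CCCP and the 90-minute window, since a later response or a response to other energy stresses remains possible. An effect at or upstream of the RsbP–RsbQ branch is a reasonable expectation, although these data do not show that the protein senses energy or that its transport activity is involved.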